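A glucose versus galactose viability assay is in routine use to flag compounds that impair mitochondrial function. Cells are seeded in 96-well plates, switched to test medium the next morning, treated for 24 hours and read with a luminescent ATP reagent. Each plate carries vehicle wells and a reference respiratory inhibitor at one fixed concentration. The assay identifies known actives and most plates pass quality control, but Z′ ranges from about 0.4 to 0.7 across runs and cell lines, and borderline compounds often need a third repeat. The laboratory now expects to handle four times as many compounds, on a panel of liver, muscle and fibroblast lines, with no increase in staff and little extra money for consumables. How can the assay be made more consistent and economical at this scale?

I'd move to 384-well plates and a two-stage screen, after tightening cell handling, the likeliest source of your variable Z′.

1. Use frozen, assay-ready cell batches. Optimise density for each line, starting around 1,000 to 4,000 cells in 40 µL.
2. Seed directly into test medium where tolerated, eliminating the medium change and glucose carryover. Use 10 mM glucose or galactose, matched glutamine and pyruvate, and one lot of dialysed serum.
3. Dispense in bulk, rest plates for 30 minutes before incubation, and fill perimeter wells with buffer.
4. Include 16 vehicle and 16 maximal inhibitor wells per plate. Confirm that the reference dose is maximal in each line, since some complex I inhibitors can be much weaker in mouse than human cells, and partial inhibition lowers Z′. Add a reference titration each run to reveal sensitivity drift.
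5. Screen three concentrations in duplicate, in both media, in your most reliable line, often HepG2. Send only hits and borderlines to eight-point curves across the panel.
6. Try 10 to 15 µL of ATP reagent per well after partial medium removal, checking linearity and equilibrating plates to room temperature.
7. Fix decision rules, such as Z′ of at least 0.5 and a threefold IC50 shift. Resolve borderlines by oxygen consumption instead of a third repeat.

Validate with about 20 known actives and inactives across all lines to see what the first stage misses. If you lack a dispenser, keep the tiered design and use half-area 96-well plates.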